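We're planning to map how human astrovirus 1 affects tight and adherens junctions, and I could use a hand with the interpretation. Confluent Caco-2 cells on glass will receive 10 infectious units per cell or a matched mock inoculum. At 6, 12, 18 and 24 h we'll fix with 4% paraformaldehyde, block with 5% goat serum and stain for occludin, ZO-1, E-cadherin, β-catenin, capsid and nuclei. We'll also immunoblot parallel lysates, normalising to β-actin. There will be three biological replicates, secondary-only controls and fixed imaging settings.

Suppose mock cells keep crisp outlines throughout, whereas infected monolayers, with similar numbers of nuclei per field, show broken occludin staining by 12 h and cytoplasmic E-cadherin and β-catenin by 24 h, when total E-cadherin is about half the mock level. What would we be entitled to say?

At 10 infectious units per cell, Poisson statistics would leave fewer than 0.01% of cells unexposed. Productive infection of confluent Caco-2 cells may be well below that ideal, but capsid staining will show its extent. An astrovirus cycle takes roughly 12 to 24 h, so the sampling covers mainly the first round. Junctional proteins can be internalised within minutes to hours, and E-cadherin has a half-life of roughly 5 to 10 h. Redistribution by 12 h and a halving by 24 h are therefore both feasible in living cells.

The main competing explanation is cell death, which also dismantles junctions and cleaves E-cadherin. To explain widespread redistribution and a 50% loss relative to actin, it would have to involve a large share of the monolayer. That should produce gaps, fewer nuclei or many condensed and fragmented ones. Similar counts do not exclude early apoptosis in attached cells, but cells dying at 12 h should be visibly damaged or gone by 24 h. Astrovirus also generally causes little overt killing of Caco-2 cells this early. With normal nuclear morphology, death is an unlikely main cause.

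Trypsin used to activate the virus could also damage junctions or cleave E-cadherin. However, this should act quickly and affect the matched mock too, whose outlines stay crisp throughout.

The results would support saying that astrovirus 1 infection disrupts both tight and adherens junction organisation in a monolayer that retains its cells. Occludin disruption is detectable by 12 h, followed by E-cadherin and β-catenin redistribution and an approximately 50% reduction in total E-cadherin by 24 h. They would not establish that the first change causes the second, or whether E-cadherin falls through reduced synthesis or increased degradation. Claims of barrier leakage, β-catenin signalling or a requirement for viral replication would each need their own measurement.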